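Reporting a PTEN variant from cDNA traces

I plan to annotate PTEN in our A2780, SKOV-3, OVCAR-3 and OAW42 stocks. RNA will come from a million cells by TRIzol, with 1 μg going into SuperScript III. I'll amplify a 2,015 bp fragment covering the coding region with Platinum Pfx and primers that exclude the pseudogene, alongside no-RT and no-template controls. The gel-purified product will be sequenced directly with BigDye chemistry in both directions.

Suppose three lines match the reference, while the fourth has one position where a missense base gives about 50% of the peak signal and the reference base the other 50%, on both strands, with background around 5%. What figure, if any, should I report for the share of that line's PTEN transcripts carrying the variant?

The main question is how faithfully peak height tracks template abundance. BigDye incorporation varies with the base and its neighbours, so an equal mixture can read as roughly 60:40 in one direction. Your two strands have different sequence contexts and terminators, though, and both give 50:50, far above background. A strongly unequal mixture would need two large biases that happened to agree, which is unlikely.

Preferential amplification is also unlikely to matter, since the templates have the same length and differ at one internal base. An early copying error could supply half the product only if you started from very few molecules, which is implausible for PTEN from 1 μg of RNA.

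I also considered PTENP1, but your primers exclude it, and substantial co-amplification would give mixed peaks at several positions in the coding region. You have only one.

You can report that about half of that line's PTEN transcripts carry the variant, described as a semi-quantitative estimate from bidirectional Sanger peak heights. I would allow roughly ten percentage points either way. This is consistent with a heterozygous variant and balanced expression, although stating the genotype or copy number would require genomic DNA.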